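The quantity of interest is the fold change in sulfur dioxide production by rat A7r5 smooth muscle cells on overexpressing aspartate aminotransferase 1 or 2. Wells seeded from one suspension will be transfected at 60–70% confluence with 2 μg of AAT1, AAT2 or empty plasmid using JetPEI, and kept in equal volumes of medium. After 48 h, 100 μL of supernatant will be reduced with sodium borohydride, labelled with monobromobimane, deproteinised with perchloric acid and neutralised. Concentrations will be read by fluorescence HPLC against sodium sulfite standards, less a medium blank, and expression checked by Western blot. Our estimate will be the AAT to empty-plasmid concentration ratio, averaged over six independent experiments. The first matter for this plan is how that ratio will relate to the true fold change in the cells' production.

Let's start with what the detector sees, which is the bimane adduct of sulfite. Borohydride releases bound sulfite, so we measure the free and releasable pools together. Cysteine, glutathione and other thiols also label, but HPLC separates their adducts. Serum and reagents can contribute real sulfite signal, which would pull a raw ratio towards one, but we subtract a medium blank. If overexpression did nothing, we would expect equal net peaks and a ratio near one. Incubating the blank alongside the cultures keeps that subtraction fair.

Next, concentration reflects production minus loss, because sulfite oxidises in the medium and in cells. At these low concentrations we expect loss to be roughly proportional to the amount present, so it should reduce both arms by a similar factor and cancel. Expression takes some hours to build, which could dilute the ratio slightly, but turnover of early sulfite weights our sample towards the later period, when the enzyme is present.

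Could we just be measuring cell number? To fake a twofold rise, we would need about twice as many cells in the AAT wells. We start from one suspension, give every well the same DNA dose and reagent, and transfect at 60 to 70% confluence, leaving little room for growth to diverge. A difference of roughly 10% is plausible, but that would matter only for a very small effect. Total protein from the Western lysates gives us an easy check.

So we should expect the ratio to track the true fold change reasonably closely, rising above one for either enzyme that increases production. It describes the culture as a whole, including cells that took up no plasmid, so it will be smaller than the change within successfully transfected cells. It also needn't match the fold increase on the blot. For the culture-level quantity we want, the plan is sound.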